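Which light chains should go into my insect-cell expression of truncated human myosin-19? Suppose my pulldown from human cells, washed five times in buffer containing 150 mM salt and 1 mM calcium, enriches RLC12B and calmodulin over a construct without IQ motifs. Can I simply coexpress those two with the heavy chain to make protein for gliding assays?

Yes, coexpress those two. An enrichment list misleads for this motor when the beads are heavily washed in EGTA, because RLC12B is then enriched while calmodulin, which it needs for full speed, is not. Your buffer contains 1 mM calcium, and your list already includes the chain that would have been overlooked.

Add calmodulin during purification. When you reach the gliding assays, use EGTA with 4 µM calmodulin and leave out additional RLC12B, which would slow the motor there. Go ahead with the expression as planned.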